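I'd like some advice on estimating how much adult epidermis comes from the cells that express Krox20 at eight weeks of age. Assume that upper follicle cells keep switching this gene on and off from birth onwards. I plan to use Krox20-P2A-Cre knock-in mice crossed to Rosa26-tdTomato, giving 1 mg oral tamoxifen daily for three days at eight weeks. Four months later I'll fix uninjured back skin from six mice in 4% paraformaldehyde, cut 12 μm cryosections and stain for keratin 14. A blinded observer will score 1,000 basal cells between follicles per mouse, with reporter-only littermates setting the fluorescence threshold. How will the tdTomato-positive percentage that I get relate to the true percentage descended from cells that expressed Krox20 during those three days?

Suppose the experiment gives a reproducible percentage, with clean reporter-only littermates and clear keratin 14 staining, and yet the answer is wrong. Those checks establish that the red cells are basal keratinocytes and that their fluorescence requires Cre. They say nothing about when recombination happened, so that is the step to examine.

One familiar possibility is tamoxifen-independent leak, in which CreERT slowly recombines a sensitive reporter over months. That would matter if the background approached the induced signal, but it does not describe this cross. Krox20-P2A-Cre, as named, makes ordinary Cre with no oestrogen receptor domain to hold it outside the nucleus. It is active whenever Krox20 is expressed, and tamoxifen has no control over it.

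The label therefore records expression throughout development, the first eight weeks of life and the four-month chase. Each episode can permanently mark a cell and all its descendants. For the result to approximate the intended one, nearly all labelled epidermis would have to descend from cells that also expressed Krox20 during those three days. With upper follicle cells switching the gene on and off from birth, that is very unlikely. Progeny that entered the epidermis during postnatal growth will already be red before dosing, and cells that express the gene later will add more.

The measured percentage will overestimate the true one, probably substantially, because it represents descent from cells that expressed Krox20 at any time. Mice given no tamoxifen should show essentially the same value, and subtracting an eight-week baseline would not isolate the three-day cohort. The remedy is an inducible Krox20-CreERT driver, after confirming which allele the colony carries. Vehicle-treated mice carrying both driver and reporter should be followed for the full four months to measure leak, and skin collected shortly after dosing should establish where, and how efficiently, cells were first labelled.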